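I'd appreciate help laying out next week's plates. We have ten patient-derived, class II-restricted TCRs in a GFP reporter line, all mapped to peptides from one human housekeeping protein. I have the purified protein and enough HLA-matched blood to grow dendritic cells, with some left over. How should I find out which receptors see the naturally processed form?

Most people would first score fold increase over unloaded dendritic cells. But those cells make your protein and may present it, so a real responder could fail.

Split both unloaded and loaded wells between HLA blockade and isotype, each at 10 µg/mL. Use your spare blood to repeat this with monocytes or mononuclear cells. If blockade lowers a high unloaded signal relative to isotype, keep that TCR and judge loaded minus unloaded on the quieter presenters. Before attributing that baseline to the cells' own protein, knock it down and try other donors sharing only the restricting allele.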